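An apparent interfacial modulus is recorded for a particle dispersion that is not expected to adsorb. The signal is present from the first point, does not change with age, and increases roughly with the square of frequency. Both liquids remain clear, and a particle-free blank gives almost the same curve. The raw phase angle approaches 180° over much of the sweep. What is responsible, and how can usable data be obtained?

Inertia is responsible. Assuming this is oscillatory shear, the torque needed to accelerate the rotor and probe scales with frequency squared and lies 180° out of phase with displacement, and the software reports any uncorrected part as a modulus. The matching blank and lack of aging mean there is no detectable film, as you expected.

To find out whether a weaker response lies underneath:

- Recalibrate instrument and geometry inertia with the probe mounted in air, then repeat the friction calibration and mapping.
- Work at low frequency, starting around 0.05 to 1 rad/s. Distrust points with a raw phase above roughly 150°.
- Use the largest strain within the linear range. This improves the signal relative to noise, though not relative to inertia.
- Run blanks at identical fill heights and probe position, and correct for bulk drag. Make any subtraction on the complex response, since magnitudes alone ignore phase.
- Accept only points several times above both the blank and the minimum torque.

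A known film former, such as an aged lysozyme solution, makes a useful positive control. If it reads properly and your dispersion still matches the blank, report the modulus as below the detection limit and quote that limit at each frequency. Should you need more sensitivity, use a light double wall ring in place of a bicone, or move to a magnetic needle rheometer.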